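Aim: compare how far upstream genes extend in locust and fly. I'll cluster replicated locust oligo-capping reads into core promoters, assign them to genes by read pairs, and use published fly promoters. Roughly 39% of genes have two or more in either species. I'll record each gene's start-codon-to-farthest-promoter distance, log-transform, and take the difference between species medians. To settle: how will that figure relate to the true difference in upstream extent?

The measured distance begins as a capped transcript end, which must first be sampled. A rarely used distal promoter can be missed, and a farthest-promoter distance can only shorten when that happens. This would distort the comparison if one species had many more promoters detected per gene. Here about 39% of genes have several in both, which argues against a large imbalance, although it does not prove equal completeness. Most genes contribute their only detected promoter, and medians are fairly insensitive to occasional missed extremes.

The end must next be linked to a gene. Read pairs come from spliced RNA, so a short insert can bridge a very long intron, provided alignment permits it. Promoters are left behind when the mate cannot reach an annotated exon or lies on another scaffold. These losses fall more heavily on the large, repetitive locust genome and shorten its distances. However, typical insect leaders are roughly a few hundred nucleotides or less after splicing, so losses should concentrate in the tail. Substantially moving the median would require losing a sizeable share of genes.

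Finally, the coordinate becomes a distance from the annotated start codon. This includes leader introns, which properly belong to genomic upstream extent. Log transformation preserves the ordering, so it adds no bias to the median.

The figure should therefore be a reasonable estimate of the true difference in typical upstream extent, with any residual error probably making locust look somewhat shorter. Back-transformed, it gives the ratio of median genomic distances among genes with detected promoters.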